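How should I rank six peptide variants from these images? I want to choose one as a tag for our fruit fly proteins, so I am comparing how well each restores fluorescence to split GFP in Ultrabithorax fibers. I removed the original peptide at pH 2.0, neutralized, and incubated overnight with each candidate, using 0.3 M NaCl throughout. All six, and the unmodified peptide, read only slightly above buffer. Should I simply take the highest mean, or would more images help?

Flat readings like these can arise before any candidate is added. Acid empties the sensor, and during neutralization the negative residues around the opening apparently bind the positive fiber. Every peptide is then locked out, so your ranking would mostly reflect noise, however many images you took.

Start again with new fibers. Strip in 100 mM glycine-HCl, pH 2.0, and give three washes in 100 mM sodium phosphate, pH 8.0, **with 1.25 M NaCl in both solutions**. About 1.0–1.25 M screens the attraction. Raising your salt only to 0.5 M will not suffice, and 1.5 M leaves too much background.

Incubate each candidate at 120 µM overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Correct green intensity for diameter and blue dityrosine fluorescence, scale to untreated fibers, and rank by the gain over buffer.

This salt window has little replication behind it, so first confirm that unmodified peptide clearly beats buffer. If it does not, try 0.5–1.5 M in 0.25 M steps. Your final ranking will describe brightness at this dose, and affinity will require a titration.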